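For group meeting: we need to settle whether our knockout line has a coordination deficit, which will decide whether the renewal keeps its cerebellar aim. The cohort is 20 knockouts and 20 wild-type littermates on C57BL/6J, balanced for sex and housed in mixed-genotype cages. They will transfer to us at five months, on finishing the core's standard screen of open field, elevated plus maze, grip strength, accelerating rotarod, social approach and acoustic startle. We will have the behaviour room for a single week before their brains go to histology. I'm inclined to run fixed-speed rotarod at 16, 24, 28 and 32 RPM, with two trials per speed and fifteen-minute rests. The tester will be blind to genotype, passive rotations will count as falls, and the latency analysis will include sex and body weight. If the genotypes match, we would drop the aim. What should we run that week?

We would drop the aim on a match, so we need to know whether mice with a real cerebellar deficit could match their littermates. Clinging could hide one, but passive rotations count as falls. Weight and sex are in the model, the tester is blind, and four speeds make a complete floor or ceiling unlikely. Twenty per genotype should reveal a large effect, though a modest one could escape.

The animals' history is harder to dismiss. Every mouse will arrive having done accelerating rotarod at the core, so we would be testing a practised skill on much the same apparatus. Mildly impaired mice can start badly and catch up, and our eight trials would add further practice. Equal latencies could then mean either normal coordination or successful compensation. We can't say how much carries over from a brief screen, but time to fall is also blind to a mouse that steps clumsily and stays on. Changing speeds would solve neither problem.

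We need an unfamiliar task that scores the errors themselves. Nothing in the screen rehearses walking a narrow beam, and foot slips can show up even when every crossing succeeds. Weakness or anxiety could also spoil a crossing, but the core's grip and plus maze results will help us judge those.

We'll make the balance beam the week's deciding test in place of fixed-speed rotarod. Two days of training on a wide beam will precede a day each on 12 mm and 6 mm beams, with three filmed crossings per mouse and hindfoot slips scored blind, adjusting for sex and weight. We'll also request the core's results, with rotarod broken out by trial, to look for an early gap that closed. The aim goes only if those trials match and the confidence interval on slips excludes a deficit worth pursuing.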